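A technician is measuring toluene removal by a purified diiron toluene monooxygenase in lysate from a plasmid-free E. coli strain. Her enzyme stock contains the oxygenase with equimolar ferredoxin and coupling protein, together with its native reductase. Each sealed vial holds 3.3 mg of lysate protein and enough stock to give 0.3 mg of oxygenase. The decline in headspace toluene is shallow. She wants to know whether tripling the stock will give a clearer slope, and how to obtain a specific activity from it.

The calculation follows from what removes toluene from the vial. The observed rate v is the background loss b plus the turnover of working enzyme complexes. If there are W complexes, each turning over at rate k, then v = b + kW.

Write W as fE, where E is the amount of oxygenase and f is the fraction supplied with its partners. When lysate is the only source of those partners, raising E can reduce f so sharply that the total rate falls, probably because the partners become tied up in incomplete complexes.

Here the stock contains every partner. Tripling it triples them all, so their supply per oxygenase stays the same. Once concentrations are high enough for the components to associate, f is roughly constant and v − b is proportional to E. She can therefore add more stock in the ordinary way, without limiting it to a fraction of the lysate protein.

1. Prepare vials with stock providing 0.3, 0.6 and 0.9 mg of oxygenase. Keep the lysate, liquid volume and headspace volume the same throughout.
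2. Prepare a vial with lysate and stock buffer to measure b, which includes leakage and absorption by the septum.
3. Add equal toluene, let it equilibrate between liquid and gas at the assay temperature, and start with ample NADH.
4. Sample at regular intervals and fit the initial straight portion. Convert peak areas to total nmol per vial with standards having the same liquid and gas volumes.
5. Calculate specific activity as (v − b) / mg of oxygenase, using doses that give a clear slope and agree on that value. If the fastest vial depletes its substrate early, sample it sooner.

She should report the result with the component ratios, temperature and toluene concentration, and use the larger dose routinely if it lies in the proportional range.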